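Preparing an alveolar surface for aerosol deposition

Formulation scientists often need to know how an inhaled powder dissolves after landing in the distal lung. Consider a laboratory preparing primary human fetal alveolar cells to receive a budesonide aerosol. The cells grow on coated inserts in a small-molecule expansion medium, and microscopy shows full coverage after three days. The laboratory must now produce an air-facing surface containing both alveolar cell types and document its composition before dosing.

Such a surface is built in two stages, because growth and maturation favor different conditions. Submersion supports the accumulation of type II cells, which continues well after the membrane is covered. Air exposure develops junctions and surfactant production. Draining the insert at confluence cuts the first stage short, and the powder then lands on a surface poorer in type II cells.

Leave medium above and below the cells for 7–14 days from seeding, preferably 14. Then feed from below only for another 7–14 days before dosing. Use medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide in both stages, since submersion alone does not preserve the epithelium.

Express composition as 100 × HTII-280+ cells / total nuclei, alongside cells per area. Surfactant proteins are too widely expressed in immature cultures to identify type II cells.

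The evidence for this schedule is narrow and may not extend to adult or animal cells. For each lot, sample submerged inserts on days 3, 7, 14, and 21, and time air exposure to the plateau.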